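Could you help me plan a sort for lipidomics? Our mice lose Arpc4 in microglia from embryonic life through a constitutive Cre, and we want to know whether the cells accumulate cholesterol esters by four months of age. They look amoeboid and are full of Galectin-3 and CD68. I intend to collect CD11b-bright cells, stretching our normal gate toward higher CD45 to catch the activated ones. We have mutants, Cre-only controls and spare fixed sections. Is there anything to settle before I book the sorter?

Change the gate first. Microglia that develop without Arp2/3 can look thoroughly reactive yet remain CD45-low, with one population keeping CD11b and another losing much of it. Your gate could omit the most altered cells while admitting CD45-high macrophages, and the lipid profile would reflect that selection.

1. Run a pilot with mutants and Cre-only controls. Expect two CD11b levels within the CD45-low band, but treat that as provisional, since it has not been established across knockout lines. Measure CD45 too, because a small rise is possible.
2. Take live, single CD45-positive cells and dump CD3, CD19, Ly6C and Ly6G. Leave P2RY12 and TMEM119 out of the definition, as both can decline. View the full CD11b axis before drawing boundaries, with a fluorescence-minus-one tube to show background.
3. If two populations appear, give each its own gate. Record low/(low + high) for every animal, plus CD11b and CD45 intensities within each gate. An overall median would hide the division.
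4. Collect the two populations separately and normalize lipids to cell number. Compare each with control microglia, keeping the mouse as the replicate.
5. Save some of each for bulk RNA sequencing to check what you collected. The cells with reduced Itgam, the CD11b gene, may have high Apoe and Ms4a7 and weak homeostatic expression. If you prefer single-cell sequencing, sort all CD45-positive cells and identify them afterward. Ms4a7 also occurs in border-associated and monocyte-derived macrophages, so proving origin would take fate mapping.
6. Co-stain your spare sections for CD11b, IBA1 and PU.1 to rule out a dissociation artifact. If IBA1 agrees with nuclear PU.1 in both genotypes, score CD11b among IBA1-positive cells. Otherwise, use parenchymal PU.1-positive cells. Most mutant cells may lack visible CD11b, but microscopy and cytometry differ in sensitivity, so estimate your sorting yield from the pilot.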